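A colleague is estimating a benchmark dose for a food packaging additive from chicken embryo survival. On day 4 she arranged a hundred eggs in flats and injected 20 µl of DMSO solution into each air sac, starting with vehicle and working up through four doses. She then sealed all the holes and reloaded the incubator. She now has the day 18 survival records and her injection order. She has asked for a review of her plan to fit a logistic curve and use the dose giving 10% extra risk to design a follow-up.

A benchmark dose fitted now could make the additive look safer than it is. The controls stood upright longest after injection and the top dose least. Even minutes in that position reportedly kill additional early embryos, probably because they float directly beneath the DMSO. Handling may therefore have raised background mortality and flattened the curve. Because waiting tracked dose, a statistical adjustment cannot reliably separate them.

She should repeat the dosing, sealing each egg and placing it horizontally within seconds, before starting another. Wax, labels and a suitable rack must be ready first. She should randomise viable eggs, interleave doses, avoid piercing the inner membrane and continue incubation with the eggs on their sides in random positions.

The upright penalty has no controlled measurement behind it, so no correction factor is available. A pilot with vehicle and uninjected eggs will check her revised handling. Vehicle losses far above a tenth call for another look at timing and membrane damage, then volume. She can fit the repeat data, checking tissue concentrations before treating any dose as inactive.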